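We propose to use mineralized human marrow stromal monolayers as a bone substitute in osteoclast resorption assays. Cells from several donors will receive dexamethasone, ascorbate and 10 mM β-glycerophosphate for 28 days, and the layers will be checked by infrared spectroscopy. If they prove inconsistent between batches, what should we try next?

Review. Your preparation drives deposition hard, and intensifying one step can undermine what must follow. In subtractive hybridization, an overlong first annealing consumes the strands needed to finish the library. Here, by a different mechanism, excess phosphate can give heavy but poor mineral, so you might be measuring the removal of precipitate.

Do not raise the dose. Release from β-glycerophosphate depends on donor, culture age and feeding, and the liberated phosphate changes osteoblast markers too. Try 3 mM sodium phosphate, pH 7.4, beside the original medium, since published experience is mixed. Screen acid extracts of each batch colorimetrically for calcium and phosphate. A molar ratio much below 1.63 signals probable precipitation even when spectra look acceptable.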